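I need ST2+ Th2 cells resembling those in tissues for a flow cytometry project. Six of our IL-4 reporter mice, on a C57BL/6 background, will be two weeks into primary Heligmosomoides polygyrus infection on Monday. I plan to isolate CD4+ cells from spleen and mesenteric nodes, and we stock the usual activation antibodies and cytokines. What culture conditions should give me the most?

Leave the activation antibodies in the fridge. With these primed cells, conventional anti-CD3/CD28 polarization cuts both the percentage and the count of ST2+ Th2 cells, even if you supply IL-33. Skip IL-4 and anti-IFN-γ too.

Give total CD4+ cells five days in human IL-2 (100 U/mL) and IL-33 (25 ng/mL), starting at 0.5 million/mL in complete RPMI 1640 with 10% FBS. Just over half of the reporter-positive cells should carry ST2. IL-25 and TSLP raise yield only in combination, giving less thoroughly characterized cells. Since numbers are your priority, add both at 25 ng/mL each.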